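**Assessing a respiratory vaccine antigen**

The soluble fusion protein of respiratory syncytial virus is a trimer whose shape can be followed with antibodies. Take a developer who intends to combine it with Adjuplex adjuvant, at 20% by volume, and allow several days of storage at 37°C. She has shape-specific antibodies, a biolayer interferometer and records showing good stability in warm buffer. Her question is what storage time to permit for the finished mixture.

Storage time must come from the mixture itself. HIV's BG505 envelope trimer survives a week in 37°C saline, but loses detectable apex and receptor-site binding within three days in Adjuplex. Whether the fusion protein behaves similarly is unsettled; if so, buffer records would approve damaged antigen.

Compare warm buffer and formulation on days 0, 1, 3 and 7, using native gels and antibodies to intact and opened forms. Divide each intact-form response by its adjuvant-free starting value. If binding and band fade, try glutaraldehyde cross-linking first and retest, since it can reduce binding. Permit only times that preserve both.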